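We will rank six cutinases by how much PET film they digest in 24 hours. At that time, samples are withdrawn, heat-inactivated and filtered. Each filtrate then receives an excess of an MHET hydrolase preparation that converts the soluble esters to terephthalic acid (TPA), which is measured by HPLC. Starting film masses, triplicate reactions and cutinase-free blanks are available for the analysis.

An MHET hydrolase present during digestion can slow PET breakdown early and relieve product inhibition only late, making comparisons depend on dose and sampling time. Evidence for this is mixed, so combined reactions warrant their own time courses. Here the enzyme is added after digestion has stopped and the film is gone, so it cannot affect depolymerization.

We will therefore use the standard endpoint analysis. After confirming that no ester peaks remain, we will calculate conversion as blank-corrected moles of TPA × 192.2 g/mol ÷ starting film mass, and rank the means with confidence intervals.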